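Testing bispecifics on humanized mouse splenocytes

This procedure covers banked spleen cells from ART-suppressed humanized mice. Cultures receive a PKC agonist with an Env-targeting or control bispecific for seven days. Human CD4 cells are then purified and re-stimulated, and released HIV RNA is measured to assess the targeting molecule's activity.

1. Include replicate vehicle and agonist-only cultures for every mouse, because agonist alone may lower the readout and conceal bispecific activity. Evidence is limited and comes from human blood, so check it here.
2. Re-stimulate equal viable numbers from all arms to keep them comparable.
3. Divide agonist-only RNA by vehicle RNA. Flag decreases beyond replicate variation, using a preset rule to prevent bias.
4. Compare active with control bispecific, treating flagged nulls as inconclusive because responsive cells may already be depleted or desensitized.
5. Report every mouse, pooled and grouped, since flags only guide interpretation.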